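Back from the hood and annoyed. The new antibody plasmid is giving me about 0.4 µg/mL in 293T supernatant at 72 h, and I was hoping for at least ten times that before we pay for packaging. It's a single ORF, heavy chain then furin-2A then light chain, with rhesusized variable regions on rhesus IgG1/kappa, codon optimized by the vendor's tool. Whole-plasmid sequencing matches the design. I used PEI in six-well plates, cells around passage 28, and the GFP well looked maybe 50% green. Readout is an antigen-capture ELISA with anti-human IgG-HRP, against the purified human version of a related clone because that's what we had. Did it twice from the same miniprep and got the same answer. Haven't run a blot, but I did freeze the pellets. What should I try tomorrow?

Check the ELISA before changing the plasmid. You are reading a rhesus antibody against a different, human clone, so both antigen binding and secondary recognition differ, and 0.4 µg/mL could be a large underestimate.

Tomorrow, run a blot of supernatant and pellet lysate, reduced and nonreduced, beside the GFP control and known amounts of rhesus IgG. Probe for heavy and light chains with reagents that recognize rhesus. If you have the reagents, also run a total IgG sandwich ELISA with a rhesus IgG standard. These separate the possibilities, listed here from most likely.

1. The assay is underreading. You would see plenty of assembled antibody at about 150 kDa in the supernatant. Switch to a rhesus-reactive secondary and purify some of your own antibody on protein A as the standard.
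2. Rhesusization has weakened binding. Total IgG would be good, but antigen binding would remain poor with the right secondary. Compare it with the parental chimera at equal concentrations, and restore key framework residues if needed. If the parent is a mouse antibody, consider piloting the chimera itself, since mouse variable regions on rhesus IgG1-LS can last months in macaques from intramuscular AAV9 with miR-142 target sites. Confirm that for yours by following serum levels and anti-drug antibodies.
3. Folding or processing is poor. Strong pellet signal with little secreted suggests a variable region or signal peptide problem. A reduced band near 80 kDa means failed 2A separation, while a slightly large heavy chain suggests incomplete furin trimming. Check that the design gives each chain its own signal peptide, since matching sequencing won't reveal a design error.
4. Transfection is mediocre. Both fractions would be weak. Your 50% GFP explains perhaps twofold, but both runs shared one miniprep. Try endotoxin-free DNA and younger cells at 70 to 80% confluence, with 2 to 3 µg DNA per well and 3:1 PEI by mass, and harvest on day 5. Include a known good antibody plasmid.

If output really is low, cotransfect the chains on separate plasmids. Good yield implicates the cassette, while poor yield points to the variable regions or codon design, so compare native and optimized versions of each chain. Hold off on packaging until you have confirmed both secretion and binding.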